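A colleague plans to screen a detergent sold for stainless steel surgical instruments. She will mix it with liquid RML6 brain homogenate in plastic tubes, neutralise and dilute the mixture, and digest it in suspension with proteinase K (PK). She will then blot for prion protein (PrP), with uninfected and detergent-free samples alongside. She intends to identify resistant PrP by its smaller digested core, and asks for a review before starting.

Her reading is the right one. The mention of instruments brings an exception to mind: when RML6 is dried onto 316L steel beads and digested on the metal, resistant PrP survives as fainter bands at the undigested positions. Insisting on a smaller core there makes contamination look like a failed digest.

In her experiment, however, the homogenate remains liquid in plastic throughout. It is never dried or bound to steel, so the detergent's intended use has no bearing on the expected band pattern.

She should run each sample with and without PK. The detergent-free infected sample should yield a core roughly 6–8 kDa smaller, and the uninfected samples should lose their signal. An uninfected sample containing detergent is useful because it shows whether PK still works in that mixture. If normal PrP remains, or the infected control fails to shift, she should adjust the digestion and repeat it.

With those controls in order, she should go ahead as planned and compare the shifted core between treated and untreated suspensions.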